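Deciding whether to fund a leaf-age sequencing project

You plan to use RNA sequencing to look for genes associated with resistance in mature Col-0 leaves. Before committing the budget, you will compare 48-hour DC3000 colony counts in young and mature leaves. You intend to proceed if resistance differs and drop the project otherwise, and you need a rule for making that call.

Run a coronatine-deficient (cor−) mutant beside wild-type DC3000 before cancelling anything. Wild type can reach similar numbers at both ages when cor− grows more in young leaves, so you could abandon a real phenotype. Findings vary from lab to lab, so check your own plants.

Select both ages from the same rosettes. Infiltrate each strain separately at OD600 0.0002 in 10 mM MgCl₂. Count at day zero and 48 hours, correcting delivery if the initial counts differ. Estimate each strain's young-minus-mature difference in mean log₁₀ CFU/cm², with a confidence interval, and test the age × strain interaction.

A clearly larger cor− gap supports proceeding with both strains. It doesn't justify restricting your search to salicylic acid genes, since coronatine's suppression of those defenses is only one possible explanation, and a ceiling on wild-type growth is another.

If both gaps are clear and alike, proceed with wild type. If intervals are too wide, repeat both strains. If neither shows a gap and the intervals are narrow, report no detectable difference and hold the sequencing budget.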